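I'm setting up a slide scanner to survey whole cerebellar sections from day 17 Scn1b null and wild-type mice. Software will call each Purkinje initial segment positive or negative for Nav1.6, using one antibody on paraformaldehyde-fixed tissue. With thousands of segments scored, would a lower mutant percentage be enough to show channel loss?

No. However many segments you scan, that gap can vanish under another protocol. Glyoxal with a suitable antibody labels nearly all of them in both genotypes.

Would your stain be missing channel that is there? I would guess so, though mutants might also have less to find.

Cross both fixatives with two antibodies, trying glyoxal with the new antibody first, in at least three mice per genotype. Keep one landmark, and export blinded fractions and unsaturated intensities per mouse. If fractions level out while mutants stay fainter, report reduced signal.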